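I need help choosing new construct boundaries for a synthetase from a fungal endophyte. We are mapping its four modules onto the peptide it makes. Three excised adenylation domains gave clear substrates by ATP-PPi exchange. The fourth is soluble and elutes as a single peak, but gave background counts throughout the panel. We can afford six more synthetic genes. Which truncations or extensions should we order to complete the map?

Hold the order, because your present construct may work. Exchange reports the reversal of adenylation, and a domain that barely reverses can be invisible. How often this happens is unknown, but you can check yours overnight by trapping the adenylate with hydroxylamine.

For every panel member, prepare 300 µL containing 10 µM domain, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. After 16 hours at 30 °C, add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Spin, measure the supernatant at 540 nm and subtract each substrate's no-enzyme blank. Your candidate is the strongest hit clearly above the no-amino-acid control.

Before putting it on the map, load a construct bearing its phosphopantetheinylated thiolation domain and look for a gain of the amino acid's mass minus 18.01 Da. Supply magnesium and only about two equivalents of substrate and ATP, since repeated attachment can conceal that shift.

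If trapping also fails, consider missing substrates, misfolding or new boundaries, perhaps retaining the upstream condensation domain.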